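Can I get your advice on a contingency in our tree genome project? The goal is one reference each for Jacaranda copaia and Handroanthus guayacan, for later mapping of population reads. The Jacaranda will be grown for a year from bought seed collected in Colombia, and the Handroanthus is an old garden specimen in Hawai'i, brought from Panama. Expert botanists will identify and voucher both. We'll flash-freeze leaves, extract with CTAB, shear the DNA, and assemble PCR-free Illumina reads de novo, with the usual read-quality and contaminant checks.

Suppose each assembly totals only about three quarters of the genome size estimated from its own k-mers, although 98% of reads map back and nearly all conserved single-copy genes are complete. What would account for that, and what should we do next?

I start with what each number counts. The k-mer estimate counts every copy of a repeat, whereas a short-read assembler merges near-identical copies. Reads from all those copies still map to the merged sequence, and single-copy genes assemble well, so the three observations fit together.

Could the estimate be inflated instead? Organelle and contaminant reads contribute k-mers without adding nuclear sequence, but they would have to supply about a quarter of the data, which I would expect your checks to reveal. Mistaking the heterozygous peak for the homozygous one would give roughly a twofold error, and retained haplotypes would enlarge the assembly, so neither fits well. The trees' origins cannot explain the gap, because each is compared with its own reads.

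I would read this as collapsed or unassembled repeats, chiefly transposons, satellites and ribosomal arrays, with the gene space largely complete. Next I would exclude organelle contigs, normalise depth to single-copy genes, and check that summing length times relative depth recovers roughly the missing quarter. Then I would proceed with population mapping, masking repeats and regions of excess depth or poor mappability. Long reads are only needed if you want repeats, structural variants or long-range contiguity.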